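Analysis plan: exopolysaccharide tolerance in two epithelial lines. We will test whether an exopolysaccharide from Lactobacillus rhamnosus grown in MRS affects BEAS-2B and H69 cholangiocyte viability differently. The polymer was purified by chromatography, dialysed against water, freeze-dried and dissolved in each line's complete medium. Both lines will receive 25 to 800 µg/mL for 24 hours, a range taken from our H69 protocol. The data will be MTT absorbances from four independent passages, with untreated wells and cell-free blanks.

Both lines will be analysed over the full shared range.

Carrying doses between lines becomes unsafe when MRS enters the wells with the sample. Roughly 3% broth can halve the BEAS-2B signal within a day, whereas H69 may need ten times as much. Crude supernatant would therefore require a broth titration on each line, with comparisons confined to doses both tolerate. Our polymer has been separated from the broth and dissolved in cell medium, so raising its dose adds no MRS. The standard analysis applies.

1. We will calculate viability as 100 × (treated − blank)/(untreated − blank), using controls from the same line and plate.
2. We will average replicate wells, treating the passage as the experimental unit.
3. We will fit viability against log concentration and compare the lines' IC50 values with 95% confidence intervals.
4. If viability stays above half throughout, we will report the IC50 as greater than 800 µg/mL.

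Any difference will be interpreted as a difference in response to the polymer preparation.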